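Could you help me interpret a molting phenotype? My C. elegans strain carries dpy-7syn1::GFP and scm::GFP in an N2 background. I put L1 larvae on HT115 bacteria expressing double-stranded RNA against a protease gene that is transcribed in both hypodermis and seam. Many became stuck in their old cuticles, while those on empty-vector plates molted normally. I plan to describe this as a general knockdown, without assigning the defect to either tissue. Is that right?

Treat both tissues as exposed, and report a general knockdown as you planned.

Assuming that both are silenced can mislead when the RNA comes from a hairpin transcribed inside the hypodermis. With a dpy-7 driver, apparently dpy-7syn1, the seam can then stay bright despite intact systemic RNAi. Even that needs a reporter check, since the evidence is slim and labs differ on how far hairpins spread. Your RNA comes from the food, however. It enters through the intestine and is distributed to both epidermal tissues. Your dpy-7syn1 promoter merely drives a marker and has no influence on delivery.

Go ahead with the standard controls. Confirm the feeding clone's insert, repeat with a non-overlapping fragment, and score molting blind against age-matched empty-vector animals. Measure the transcript by RT-qPCR with primers outside the fed fragment. To check that each tissue responds, feed GFP RNAi in parallel and image at exposures set on controls.

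If those agree, conclude that the protease is needed for molting and leave its site of action open.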